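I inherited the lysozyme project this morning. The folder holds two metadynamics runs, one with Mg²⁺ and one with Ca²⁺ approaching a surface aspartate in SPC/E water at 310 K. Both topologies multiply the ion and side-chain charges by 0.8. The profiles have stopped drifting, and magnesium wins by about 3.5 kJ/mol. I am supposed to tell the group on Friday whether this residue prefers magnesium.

The identical 0.8 in both topologies bothers me. It suits magnesium, but calcium holds more charge beside oxygen and can end up underbound by nearly this whole gap. More sampling won't help.

I'll run each ion with acetate first, trying 0.80 for magnesium and 0.85 for calcium, scaling acetate to match and keeping the boxes neutral. Once both standard binding free energies agree with experiment, I'll redo lysozyme. Since 0.85 is unvalidated for protein affinities, I'll stay cautious and claim a preference only if it clearly exceeds my acetate baseline.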